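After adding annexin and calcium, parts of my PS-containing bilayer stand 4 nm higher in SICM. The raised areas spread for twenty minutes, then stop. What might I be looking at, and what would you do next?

My best bet is a layer of annexin bound to the PS-containing membrane. Annexin A5, for example, forms two-dimensional arrays that grow as patches and stop when free protein or accessible PS runs short. The layer is usually about 3 nm thick, and 4 nm is plausible in SICM because charge differences shift apparent heights.

The other candidates are calcium-induced PS domains, exaggerated by charge contrast, and a second bilayer from leftover vesicles or folded membrane edges, although that would usually stand 5 nm or more.

I would do the following, in order:

- Rescan a patch at both bias polarities. A large change means charge contributes to the height, whereas a second bilayer with the same surface charge should read the same at both. Averaging won't reliably remove the error, because either sign of charge lets the pipette come closer, so use gentle AFM in liquid if you need the thickness.
- Add EGTA at pH 7.4 in excess, say 5 mM for 2 mM calcium. Annexin should leave within minutes, whereas extra membrane will probably remain. Buffer it well, since chelation releases protons.
- Give a fresh, well-rinsed bilayer calcium alone, because EGTA would also reverse calcium-induced domains. Then add annexin to see whether the patches need protein.
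- Once growth stops, add more annexin. Renewed spreading points to protein depletion, while no change suggests the available PS is covered.

For direct confirmation, use labelled annexin with a lipid dye, since a second bilayer roughly doubles the lipid signal. Keep calcium in every rinse, or you will strip the protein.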